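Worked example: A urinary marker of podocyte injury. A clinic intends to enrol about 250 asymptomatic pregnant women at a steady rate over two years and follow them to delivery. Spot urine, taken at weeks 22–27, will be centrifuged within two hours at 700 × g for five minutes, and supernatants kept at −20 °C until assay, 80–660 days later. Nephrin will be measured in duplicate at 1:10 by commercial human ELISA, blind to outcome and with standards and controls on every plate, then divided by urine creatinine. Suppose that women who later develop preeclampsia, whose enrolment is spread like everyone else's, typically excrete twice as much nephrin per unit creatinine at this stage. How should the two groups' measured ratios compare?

The measured ratio depends on how much nephrin survives to the assay, since creatinine is comparatively stable. Urinary proteins can degrade or become trapped in precipitates at −20 °C, and 80–660 days is long enough for this to matter. Older samples could therefore read low.

To bias the comparison, however, the loss must differ between groups. Their enrolment is spread alike, so their storage times are too. Suppose, purely for illustration, that nephrin halved each year. The newest samples would retain about 86% and the oldest about 29%, but at every storage age a future case would still read twice as high as a comparable unaffected woman. Chance imbalance adds little: with roughly 15–25 cases, mean storage times might differ by about 40 days, shifting the ratio by around 8% even at that rate of decay. Erasing a twofold difference would require cases to have been stored a full year longer, or to lose nephrin much faster, and nothing here suggests either.

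The spin removes shed podocytes and the nephrin they carry, but 700 × g for five minutes leaves soluble and small-vesicle nephrin in the supernatant. It would materially shrink the contrast only if the excess in cases were disproportionately in whole cells. Both groups are processed alike, and there is no particular reason to expect so large a difference in partitioning.

Finally, storage loss combined with tenfold dilution could push weak samples below the quantification limit. This would compress the contrast only if a substantial share fell there, which the plate standards would reveal and a lower dilution could address.

Women who later develop preeclampsia should therefore show nephrin:creatinine ratios about twice those of the others, with overlap between individuals. Storage may lower the absolute values and widen the scatter, so any diagnostic cutoff would need checking in fresh urine, but the relative difference should survive.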